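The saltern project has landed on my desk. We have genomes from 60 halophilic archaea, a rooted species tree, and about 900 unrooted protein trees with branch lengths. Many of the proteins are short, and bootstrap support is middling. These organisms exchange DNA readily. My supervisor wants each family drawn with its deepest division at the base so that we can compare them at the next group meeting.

Frequent exchange makes cheap transfers sound sensible, but parsimonious reconciliation roots better at loss/duplication/transfer costs of 1/2/5 than 1/2/3. Even then, my uncertain topologies will mislead it, and abundant transfer will pull roots tipward. I will start with minimal ancestor deviation rooting, which places the ancestors of leaf pairs as near halfway between them as possible. It withstands both problems, though it needs roughly clocklike rates. After counting transfers on those rooted trees, I will switch to reconciliation at 1/2/5 only for families with at most about 0.05 transfers per leaf.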